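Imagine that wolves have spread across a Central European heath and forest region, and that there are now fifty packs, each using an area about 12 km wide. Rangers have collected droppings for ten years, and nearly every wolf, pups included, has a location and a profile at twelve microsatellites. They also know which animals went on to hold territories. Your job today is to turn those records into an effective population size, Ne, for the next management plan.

A rushed answer could make this population look much smaller genetically than it is. You know that sibship estimates rise as siblings become rarer, so you clear out relatives up to 25 km apart and assume that you have, if anything, erred upward. Yet you may land about forty percent below what 10 km would give. Why? You may be discarding the breeders next door, or shrinking a sample that has few markers. Nobody has settled that, and the evidence is too slim to extend to sparse samples or large panels.

So let the territory set your distance. Cut the decade into two five-year generations. Simulate known relatives from your allele frequencies to find a first-degree threshold, perhaps 0.45. Remove one of each qualifying pair only within about 12 km. Give the remainder to COLONY, using full likelihood and the proper mating system, and make sure your sample is of the same order as Ne.

Now try 8, 18 and 25 km, writing down each estimate and sample size. Draw equally small random samples to see whether they drop too. Remember that the wolves are the same in all these runs, so you are not seeing a decline.

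Which distance do you believe? Ask the life histories. Take animals whose lives have ended and count each one's offspring that secured a territory. Call the mean k and the variance V. With N territorial adults, Ne = (kN − 1)/(k − 1 + V/k). Choose the distance that follows this in both periods, comparing with their last years because this population is growing. Without life histories, fifty packs would suggest a current Ne of roughly fifty.

Finish with linkage disequilibrium. Pooling structured populations can make that estimate several times too low, so work within genetic groups bounded by a radius of twice the local mean dispersal distance. Provided FST is below about 0.2, add the estimates and see whether the sum supports your sibship answer.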